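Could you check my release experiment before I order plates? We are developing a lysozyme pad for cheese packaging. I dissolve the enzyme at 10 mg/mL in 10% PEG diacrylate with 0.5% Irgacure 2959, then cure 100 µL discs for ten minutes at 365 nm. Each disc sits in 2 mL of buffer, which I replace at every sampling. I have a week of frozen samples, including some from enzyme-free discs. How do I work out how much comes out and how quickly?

Each sample contains the enzyme that diffused out since the previous buffer change, so the samples add up to a release curve. That reading can fail when a protein is photocured at tens of µg/mL, because radicals appear to damage or tether a limited amount, which may be nearly the whole dose. Your working concentration is 10 mg/mL, hundreds of times higher, so such a loss should be a negligible share. Keep mixing the lysozyme in before curing, and analyse the samples as usual.

1. Measure protein against lysozyme standards in the same buffer. Subtract the matching enzyme-free sample, since leached gel ingredients can add background.
2. Multiply each concentration by 2 mL to obtain the mass released in that interval.
3. Divide the running total by the 1 mg in each disc, and plot this fraction against time. Read off when it reaches half its final value.
4. Run a standard turbidity assay beside fresh lysozyme at the same concentration, because the pad needs active enzyme.

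Expect most of the load to emerge, with the fastest release at the start.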